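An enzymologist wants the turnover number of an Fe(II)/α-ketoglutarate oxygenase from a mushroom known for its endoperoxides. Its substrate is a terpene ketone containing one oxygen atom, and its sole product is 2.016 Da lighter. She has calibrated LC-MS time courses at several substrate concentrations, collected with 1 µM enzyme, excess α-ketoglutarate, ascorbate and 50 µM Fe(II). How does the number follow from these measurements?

Hastily discarding these data and repeating them without iron could underestimate the turnover number, because empty active sites would be counted as working enzyme.

Omitting the supplement makes sense when an enzyme may produce an endoperoxide, which free Fe(II) can rearrange into an equal-mass isomer. Here, a substrate with one oxygen atom loses two hydrogens. Neither it nor its product can contain an O–O bond, so the usual supplemented assay is appropriate.

Peak area gives product concentration through the calibration, and the early, linear slope gives the initial rate, v. That rate depends on the concentration of iron-loaded enzyme, [E], and the fraction occupied by substrate. At steady state this fraction is [S]/(Km + [S]), so v = kcat[E][S]/(Km + [S]), provided that substrate greatly exceeds enzyme.

Excess iron brings [E] close to the total enzyme concentration. She should fit the rates against [S] and divide the limiting rate by 1 µM. The result is an apparent turnover number at her oxygen concentration, assuming that all the protein is active.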